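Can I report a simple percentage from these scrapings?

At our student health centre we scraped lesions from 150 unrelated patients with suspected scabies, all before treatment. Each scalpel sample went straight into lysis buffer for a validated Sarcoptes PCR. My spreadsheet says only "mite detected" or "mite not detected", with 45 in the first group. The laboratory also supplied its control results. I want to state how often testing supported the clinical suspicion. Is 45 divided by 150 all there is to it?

The detail that matters is that your samples went straight into lysis buffer, so "mite detected" means that mite DNA was amplified. Nobody had to recognise anything by its shape.

When scrapings are read under a microscope, a bare entry like yours deserves a question. Blades break mites up, hatched eggs leave torn shells, and a reader looking for whole forms may dismiss both as rubbish. In your workflow, a sliced mite releases its DNA just as a whole one does. That source of missed positives is absent, and the simple percentage is the right summary.

1. Look through the controls. Positive controls should have amplified, extraction blanks and no-template controls should be negative, and negative samples should have passed whatever inhibition check the assay uses.
2. Keep the laboratory's validated threshold for calling a result. If any tests were invalid, ask for repeats or list them separately, and do not count them as negative.
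3. Confirm that there is one result per patient.
4. Divide positive patients by patients with a valid test. If all 150 are valid, the answer is 30%.
5. Add a 95% Wilson interval, which for those counts runs from about 23% to 38%.
6. State how patients were selected, which sites were scraped and which assay was used. Mention that sampling preceded treatment, because DNA can persist after the mites have died.

You could then write, "Sarcoptes DNA was detected in scrapings from 45 of 150 patients with suspected scabies (30%; 95% confidence interval 23% to 38%)."

Describe the other 105 as having no Sarcoptes DNA detected. People with ordinary scabies carry few mites, and the scalpel may have collected no mite material, so their care should still take account of symptoms and contact history.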